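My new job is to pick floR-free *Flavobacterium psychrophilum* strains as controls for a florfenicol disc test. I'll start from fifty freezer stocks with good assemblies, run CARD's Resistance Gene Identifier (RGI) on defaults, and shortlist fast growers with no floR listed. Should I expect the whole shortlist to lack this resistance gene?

I'd be treating failure to qualify as proof of absence. Qualifying rules suit typical cases, so unusual real ones collect among the rejects. Protein biochemists lose true complex members this way when they require partners to pull each other down in both directions.

My shortlist is drawn from the rejects of a bitscore cutoff, so it could contain carriers, and I might adopt a resistant strain as a susceptible control.

In this species, full-length floR at 99% identity can score only Loose, which default output conceals. I'll add `--include_loose` and, as a first pass, set aside strains with a floR hit of at least 80% identity over most of the reference. I'll inspect near misses, and keep only strains in which ResFinder also finds no floR.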